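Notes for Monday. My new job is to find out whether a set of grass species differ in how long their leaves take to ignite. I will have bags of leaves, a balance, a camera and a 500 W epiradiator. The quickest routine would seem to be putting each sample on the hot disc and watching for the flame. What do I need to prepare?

I need a gap between leaf and heater. Grass put straight on this disc goes up instantly, so I'd finish with no waiting times to compare. A 2-mm wire mesh fixed 1 cm above it gives delays of about one to four seconds, which do differ by species. I'll want 370–400 °C at the empty mesh, vertical airflow of 0.1 m/s, and 0.2 g portions snipped to 2 cm. I'll count frames from placement to flame at 25 per second. My first task is to build the mesh stand.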